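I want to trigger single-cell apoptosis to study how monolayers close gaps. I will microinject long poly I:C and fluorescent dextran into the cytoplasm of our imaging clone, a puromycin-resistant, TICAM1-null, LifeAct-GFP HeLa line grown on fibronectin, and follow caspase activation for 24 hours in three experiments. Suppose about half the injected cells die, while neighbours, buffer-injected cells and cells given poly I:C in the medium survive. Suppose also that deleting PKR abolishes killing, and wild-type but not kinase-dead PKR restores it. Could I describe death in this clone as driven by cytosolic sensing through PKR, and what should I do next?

Yes, those results would support that description for this clone. The main competing route is TLR3 sensing of poly I:C that leaks from the needle or reaches endosomes, but TLR3 signals through TICAM1, which your cells lack. Survival of neighbours and of cells given poly I:C in the medium also fits a need for cytoplasmic delivery. Injection injury is an unlikely explanation because buffer-injected cells survive, as do PKR-null cells receiving the full mixture.

The genetics is the strongest part. An off-target edit or a peculiarity of the knockout line would not readily explain rescue by wild-type PKR, and failure of the kinase-dead version points to a need for catalytic activity. Long poly I:C can also engage MDA5, so MAVS signalling might contribute, but it would evidently be insufficient to kill without PKR within 24 hours. Your wording does not claim that PKR is the only sensor engaged, so it needs no further knockout. Puromycin resistance, LifeAct-GFP and fibronectin are shared across the comparisons and cannot account for the differences.

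Death in only half the injected cells could reflect delivered dose or cell state. It mainly costs throughput, since dextran identifies the injected cells and the caspase signal identifies those undergoing apoptosis. There is some risk that signals from an RNA-stimulated cell influence how its neighbours move, so the closure you see may not represent every kind of apoptosis. That limits generalisation without weakening your account of the trigger.

Go ahead with the three experiments as planned and, if the results are as you suppose, describe the death as apoptosis triggered by cytosolic poly I:C and dependent on PKR kinase activity in this TICAM1-null HeLa clone. Then move straight to gap closure, injecting well-separated cells and following gap area and neighbouring actin from the onset of caspase activation.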